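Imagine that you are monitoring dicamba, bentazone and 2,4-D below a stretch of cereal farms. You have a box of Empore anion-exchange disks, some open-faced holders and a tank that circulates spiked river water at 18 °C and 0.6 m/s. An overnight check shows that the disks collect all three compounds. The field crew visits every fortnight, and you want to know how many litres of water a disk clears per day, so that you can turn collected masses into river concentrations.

Most of you would put bare disks in the tank for fourteen days, since bare disks collect fastest. But in such a current they can start breaking down after about a week. Your later disks may be hard to process at all, and cleaning up the extract won't rescue them. The cause is unknown and the timing approximate, so try spares in your own water. Keep bare disks for screening over one to four days.

For this job, cover each disk with a 0.2 µm polyethersulfone membrane and calibrate the whole assembly. Renew the water before a tenth is cleared, measuring it before and after. Pull disks at intervals, fit M(t) = M∞(1 − exp(−kt)), and find each half-time, ln(2)/k. The slope of mass against time up to that point, divided by the mean water concentration, is your sampling rate.

Now, can the crew stay away a fortnight? Even covered disks can be halfway to equilibrium in six days. Unless including later points leaves the slope nearly unchanged, collect earlier, or you will underestimate steady concentrations.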